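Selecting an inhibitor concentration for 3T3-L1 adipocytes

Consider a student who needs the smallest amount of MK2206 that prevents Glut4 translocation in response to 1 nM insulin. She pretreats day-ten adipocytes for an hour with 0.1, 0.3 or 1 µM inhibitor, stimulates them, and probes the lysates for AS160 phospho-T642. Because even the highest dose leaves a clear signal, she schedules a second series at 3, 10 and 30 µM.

Her question concerns transporter movement, but her only measurement is phosphorylation. Under these conditions, about 1 µM can abolish translocation despite a substantial T642 signal, so erasing that signal would take needless extra drug. She should instead titrate against surface HA-Glut4-GFP and keep the minimum concentration at which insulin no longer lifts it above basal. Restoration of the response by inhibitor-resistant Akt2-W80A, at the same concentration, then establishes specificity. Because experience elsewhere is mixed, she should confirm the discrepancy by imaging and blotting matched cultures.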